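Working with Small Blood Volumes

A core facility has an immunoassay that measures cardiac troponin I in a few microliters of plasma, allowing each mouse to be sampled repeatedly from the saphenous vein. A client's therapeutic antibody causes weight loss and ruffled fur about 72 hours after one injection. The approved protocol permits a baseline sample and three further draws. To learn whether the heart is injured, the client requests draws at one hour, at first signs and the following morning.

Following the same mouse does not help if every draw falls outside the period of release. Troponin can be normal before injury begins, high while the animal appears well, and normal again during illness despite persisting damage. The requested schedule leaves that whole middle period unobserved.

Keep the baseline and move the three draws to 6–8, about 24 and about 48 hours. If one must be lost, give up the earliest. The other two cover both patterns seen in mice, in which troponin either falls after 36 hours or is still clearly elevated at 48. Handle and bleed vehicle controls identically, staying within blood volume limits. Treat blood taken at euthanasia as supplementary.

At necropsy, preserve some heart in glutaraldehyde for electron microscopy. Ordinary stained sections may look normal after injury, so they cannot rescue a poorly timed series or overrule raised troponin.

Findings vary between laboratories and may not extend to this antibody. Check the window in a pilot with staggered draws, and limit any negative conclusion to the times tested.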